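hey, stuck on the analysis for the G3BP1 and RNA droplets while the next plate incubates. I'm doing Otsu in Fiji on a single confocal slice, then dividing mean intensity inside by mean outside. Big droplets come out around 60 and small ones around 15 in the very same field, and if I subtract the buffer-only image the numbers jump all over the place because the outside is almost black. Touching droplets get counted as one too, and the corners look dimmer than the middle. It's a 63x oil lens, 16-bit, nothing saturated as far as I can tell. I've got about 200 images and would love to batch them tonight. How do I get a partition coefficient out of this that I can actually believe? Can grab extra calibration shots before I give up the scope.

Trust the big droplets more. Small ones read low because blur mixes in the dark surroundings, and your ratio jumps because the outside signal is barely above background.

Before leaving the scope, take ten to twenty frames each of buffer only, laser off and uniform dye solution, using your existing settings. Add a dilution series of your labelled component to check linearity, and a droplet z-stack. Most usefully, image a few fields at both normal and higher laser power, with matching blanks and a dye standard to scale between them, so the outside is measurable. If background pixels read zero, raise the offset for these, because clipped data can't be rescued by subtraction.

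For the batch, convert to 32-bit, subtract the averaged blank's mean, and divide by the smoothed, dark-subtracted dye image normalised to one. Run Otsu and Watershed on a copy, then erode the masks to measure droplet cores. Take the outside value well away from all droplets. Plot the ratio against diameter and keep only the plateau, often above 2 to 3 µm. Check ten images by eye first, and summarise per independent sample.

If the outside remains indistinguishable from blank, report a lower bound, or spin down the droplets and measure the supernatant against standards. Call the result an apparent partition coefficient, since dye brightness can change inside droplets.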